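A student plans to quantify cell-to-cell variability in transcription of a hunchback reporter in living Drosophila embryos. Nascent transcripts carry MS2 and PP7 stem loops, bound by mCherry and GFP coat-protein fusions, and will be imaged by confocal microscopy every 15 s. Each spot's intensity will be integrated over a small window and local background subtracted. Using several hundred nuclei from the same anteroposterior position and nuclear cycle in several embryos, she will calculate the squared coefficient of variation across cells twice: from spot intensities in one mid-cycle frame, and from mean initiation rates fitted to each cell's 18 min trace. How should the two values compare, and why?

Spot intensity is roughly initiation rate multiplied by transcript residence time, plus measurement error. The two squared coefficients of variation would agree only if lasting differences in initiation dominated everything else.

Suppose those differences have a coefficient of variation of roughly 30–40%, contributing 0.09–0.16. Photon noise, background subtraction and axial sampling could plausibly give a single frame 20–30% error, adding 0.04–0.09. That is too large to dismiss, and pooling hundreds of nuclei estimates this extra variance more precisely without removing it.

A snapshot also captures temporary fluctuations. Roughly 50–100 nascent transcripts contribute 0.01–0.02 through counting noise, with more from bursting and differences in elongation or cleavage time. By comparison, an 18 min trace has 72 frames and spans several residence times. Fitting averages down much of the noise and partly separates initiation from residence time, although uncertainty in the fitted parameters adds some variance back.

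The snapshot value should therefore be larger, plausibly by roughly 1.5 to 2 times, and the excess should not all be read as biological variability. The fitted value better represents lasting differences in initiation. Covariance between the mean-normalised colours, or between adjacent frames, would help separate real variation from independent measurement noise.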